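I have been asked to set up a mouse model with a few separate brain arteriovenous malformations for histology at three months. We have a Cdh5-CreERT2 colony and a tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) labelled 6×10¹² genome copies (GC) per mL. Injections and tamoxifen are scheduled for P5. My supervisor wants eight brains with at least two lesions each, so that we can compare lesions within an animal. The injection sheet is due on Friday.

My instinct is to take a normal delivery dose and trim it to 1×10⁹ GC. But normal doses aim for coverage, and I want just a couple of initiating events in an entire brain. That trimmed dose would make some 60 lesions and jeopardise survival to three months.

So I start from the count. Two lesions at roughly 1.6×10⁷ GC each means about 3×10⁷ GC per pup. The evidence for that scaling is slim, so I will bracket it with 1×10⁷ and 1×10⁸ GC and check counts and survival using this tube.

For 10 µL injections I need 3×10⁹ GC/mL. I will dilute 1:100, 1:10 and 1:2 in PBS with 0.001% Pluronic F-68. Each anaesthetised pup gets the vector retro-orbitally and 100 µg tamoxifen in corn oil subcutaneously at the same sitting.

Poisson variation leaves only about 57% with two or more lesions. If 80% survive, 8/(0.80 × 0.57) means 18 Cre-positive pups, and I will request a few extra. Cre-positive controls get empty vector and tamoxifen, and I will search every brain completely.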